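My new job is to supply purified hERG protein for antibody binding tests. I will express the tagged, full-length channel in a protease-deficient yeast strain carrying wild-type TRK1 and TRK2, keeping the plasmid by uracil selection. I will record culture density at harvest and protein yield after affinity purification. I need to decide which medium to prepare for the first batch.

I remember that potassium matters when growth has to report hERG activity in trk1Δ trk2Δ cells. There, rescue appears at 5 and 10 mM KCl but not below 2 mM. That comes from one strain and varies between labs, so I would check it against empty vector before scoring anything.

My host has both of its own transporters, though. It can grow even on trace potassium, with or without a working channel, and what I am measuring is protein yield. A potassium titration would settle nothing, so I'll prepare our standard uracil-free expression medium.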